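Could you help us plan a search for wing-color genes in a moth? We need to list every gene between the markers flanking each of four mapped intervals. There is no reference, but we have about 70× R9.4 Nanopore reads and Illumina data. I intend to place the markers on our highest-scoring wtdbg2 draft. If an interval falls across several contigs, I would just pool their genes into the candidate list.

Pooling would miss any gene lying between those contigs, and a lower-scoring draft might contain it. Ordinary and homopolymer-compressed seeds can produce different genes and breaks in an aphid. Whether your moth behaves likewise needs checking.

Build drafts with `-p 0 -k 17` and `-p 19 -k 0`, each using `-x ont -L 15000`, or a lower `-L` if coverage requires it. Add a Flye assembly. If one draft holds all four intervals in complete, validated contigs, use it.

Otherwise, compare BUSCO identifiers and align the drafts, especially where your intervals break. If the weaker wtdbg2 run supplies missing sequence or bridges, apply quickmerge with the more complete run as query. Begin with `-ml 10000` and `-l` close to the other's N50.

Polish the merge and best single assembly the same way. Screen for duplication using BUSCO and Illumina k-mers, and require long-read support at new joins, since a false one could import unrelated candidates.

Draw candidates from the merge if it stays better and passes. If not, use the best single assembly and mark broken intervals as incomplete.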